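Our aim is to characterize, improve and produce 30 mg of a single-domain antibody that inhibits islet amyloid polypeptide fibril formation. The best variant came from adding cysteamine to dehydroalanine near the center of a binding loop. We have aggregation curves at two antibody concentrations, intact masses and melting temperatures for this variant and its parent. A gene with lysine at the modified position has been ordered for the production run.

Production will be planned around the chemically modified antibody, on the assumption that the lysine version will lose the gain and could fall below the parent. Similar charge and size do not make these proteins equivalent. Dehydroalanine has no alpha-carbon stereocenter, so thiol addition creates a D/L mixture that a ribosome cannot supply. The D form or a subtly rearranged loop might carry the activity, and neither mass nor circular dichroism excludes them. Both explanations are unproven, and how often transfer fails is unknown.

1. The deciding experiment will titrate four proteins together: parent, adduct, lysine variant and lysine variant subjected to both reactions. The fourth will reveal any benefit from treatment alone.

2. We will place cysteamine at adjacent positions, where a similar benefit would suggest a general charge effect. We will also confirm that treated parent keeps its mass, to exclude reaction at native disulfides.

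3. Unseeded curves will be fitted for k₊kₙ and k₊k₂, where k₊ describes elongation, kₙ primary nucleation and k₂ secondary nucleation. Reactions containing about 30% preformed seeds will isolate elongation. Lysine will replace the adduct only if it inhibits the same steps with the same concentration dependence.

4. Meanwhile, the budget will cover expression and modification of the cysteine precursor. Starting at small scale, we will incubate reduced, desalted protein at 75–100 μM with 500 equivalents of 2,5-dibromohexanediamide for five hours at pH 8 and 37°C. Cysteamine at 500–1,000 equivalents should then add in about an hour if the site is accessible. LC-MS will set the final timings. Every larger batch will be reassayed because the epimers have identical masses.

5. Optimization will use near relatives of cysteamine, beginning with its dimethylated analogue. Each will be judged on both inhibition and melting temperature.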